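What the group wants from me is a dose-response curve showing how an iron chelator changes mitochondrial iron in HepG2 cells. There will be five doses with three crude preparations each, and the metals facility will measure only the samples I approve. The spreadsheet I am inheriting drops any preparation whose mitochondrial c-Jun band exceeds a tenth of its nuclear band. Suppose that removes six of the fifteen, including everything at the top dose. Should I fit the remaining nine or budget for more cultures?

Before choosing either, I have to fix the rule that decides which points reach the curve. It treats c-Jun as purely nuclear, but HepG2 mitochondria hold c-Jun and Jun-D of their own. A ratio above one tenth therefore doesn't establish contamination. I could lose the whole upper end of the curve, then pay for replacements that fail for the same reason. Moving the cutoff or switching to Jun-D would leave the flaw in place.

I'll reprobe all fifteen sets of fractions, at equal protein loading, for histone H3 and VDAC1. H3 will show me chromatin carryover, since mitochondria don't package their DNA in histones, and VDAC1 will identify the mitochondrial fractions. I need strong H3 in each nuclear lane to trust a blank beside it. Anything with clear mitochondrial H3 gets a respin as a first attempt, followed by another blot.

For now, the budget request is for antibodies. I'll delete the c-Jun filter, submit every VDAC1-positive sample without detectable H3, and fit the curve to all of those.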